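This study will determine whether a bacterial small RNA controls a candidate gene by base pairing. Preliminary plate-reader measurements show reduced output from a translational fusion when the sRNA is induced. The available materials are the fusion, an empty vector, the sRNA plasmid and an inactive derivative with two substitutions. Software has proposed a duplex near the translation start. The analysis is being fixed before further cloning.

**Rationale.** The substituted sRNA bases may serve more than one site in the transcript. Where repression depends on two, compensation at the leading prediction alone can give a false negative. We will therefore not reject pairing until additional sites have been sought and tested jointly.

**Site inventory.** A window of 10–15 sRNA nucleotides containing the substitutions will be compared with the complete leader and early coding region, counting wobble pairs. A second prediction with the leading site masked will be followed by manual inspection. Neither low rank nor distance from the ribosome-binding site will disqualify a match.

**Constructs.** Separate duplex diagrams will identify the target bases to replace. Replacements will leave the Shine-Dalgarno core, initiation codon and local folding intact. Two sites will require two single-site reporters and a joint reporter bearing four changes.

**Measurement.** Every reporter, including the parent, will be assayed with vector, wild-type sRNA and mutant sRNA. Since leader changes can alter basal output, each supplies its own control:

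Fold repression = activity with vector / activity with sRNA.

**Decision rules.** The panel will be read as a whole.

- Both sites will be judged to contribute if the joint reporter alone gains good repression by the mutant and loses repression by wild type.
- Redundancy will be considered probable if each single-site reporter responds to both sRNAs.
- Persistent wild-type repression of a single-site reporter will not exclude that site.
- A clean switch at one site will establish pairing without more constructs.
- If rescue fails with no further site available, or after joint compensation, we will examine misfolding, misprediction and indirect control.

**Confirmation and limits.** Gel shifts will compare binding of the two sRNAs to the jointly mutated RNA. Simultaneous occupancy will not be claimed without stoichiometry measurements. Evidence for a joint requirement is sparse, and either site suffices in several targets, so neither outcome is presumed.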